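Equal treatment can be an unequal test when the things tested work best under different conditions. Among fungal glutathione transferases, supplying glutathione makes some enzymes cut a fluorescent test ester faster and makes others seem dead, probably through competition for a binding site. Leave it out, and the missing activity appears.

Analysis rules can do this too. Recorded grid cells, which help animals map space, show their characteristic activity pattern poorly in randomly chosen moments, although simple simulations show it well. Choose the most active moments and the order reverses. In both examples, an apparent absence depends on the setting.

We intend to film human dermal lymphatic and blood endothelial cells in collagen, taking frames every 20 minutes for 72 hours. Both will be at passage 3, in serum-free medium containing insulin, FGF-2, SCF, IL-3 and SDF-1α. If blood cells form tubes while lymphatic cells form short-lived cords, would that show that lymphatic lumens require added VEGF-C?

Only one condition is being tried on two lineages, so a poor fit could masquerade as a missing ability.

- The fixed choice, like glutathione or random sampling, is a medium devised for blood endothelium.
- The favoured candidates, like the accelerated enzymes or simulations, are the blood cells.
- The underrated candidates, like the silenced enzymes or recordings, are the lymphatic cells.

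The inference would be wrong. Cords that appear to collapse are expected with these five factors, yet the same cells can make open, branched networks in 48–72 hours without added VEGF-C. The remedy is an empirical one, supported mainly by imaging. Include lymphatic gels given 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin from the first feed. Replenish factors and drugs at 48 hours, film beside the factors-only gels, and check for lumens in cross-section at 72 hours.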